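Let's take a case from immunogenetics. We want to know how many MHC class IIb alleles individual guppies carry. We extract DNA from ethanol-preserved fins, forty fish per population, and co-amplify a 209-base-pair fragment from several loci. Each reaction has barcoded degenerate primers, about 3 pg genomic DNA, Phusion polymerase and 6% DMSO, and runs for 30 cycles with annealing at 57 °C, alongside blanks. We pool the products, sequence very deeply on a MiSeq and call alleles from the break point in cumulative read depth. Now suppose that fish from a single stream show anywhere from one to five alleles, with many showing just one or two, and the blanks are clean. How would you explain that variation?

Variation in allele number is biologically plausible, because guppy MHC haplotypes can differ in gene copy number, and fish can be homozygous or share alleles between loci. That interpretation, however, requires every allele in a fish to have entered the reaction.

A haploid guppy genome weighs roughly 0.7–1 pg, so 3 pg is only about two diploid cells' worth of DNA. An allele present once per cell is represented by about two molecules on average. Random sampling then leaves it out altogether roughly 15–20% of the time. If damage or failed early priming makes only half the molecules effective, the loss rises to roughly 40%. A fish with four such alleles would then show two or fewer about half the time. Alleles that start from one molecule or amplify late may also fall below the read-depth break point and be discarded as errors.

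Deep sequencing cannot recover molecules that were never in the tube, and a sharp break point can occur with an incomplete genotype. Clean blanks argue against contamination but say nothing about missing alleles. Primer mismatches, aggravated by DMSO lowering duplex stability, could cause further losses, although these would tend to affect particular alleles consistently. Template scarcity alone is large enough to produce the observed spread.

The likeliest explanation is therefore substantial random allele drop-out from too little DNA, superimposed on an unknown amount of real variation. The counts are lower bounds and do not establish copy number differences. The input should first be checked in case picograms were written for nanograms. If it is correct, the fish should be retyped with roughly 10–30 ng per reaction in independent PCRs. Repeats at 3 pg should give different subsets of alleles from the same fish, whereas adequate template should give reproducible and generally higher counts. Only the variation remaining then warrants a biological explanation.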